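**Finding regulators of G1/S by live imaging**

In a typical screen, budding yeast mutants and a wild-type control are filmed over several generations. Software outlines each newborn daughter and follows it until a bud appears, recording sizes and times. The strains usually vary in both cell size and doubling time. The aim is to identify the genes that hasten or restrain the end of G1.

The appropriate score is elapsed time. Within each birth-size class, calculate the mutant's median G1 duration minus the control's, then average across classes. Negative values suggest a lost inhibitor, and positive values a lost activator.

Volume gain is unsuitable because slowly growing daughters do not wait to catch up. For a given birth size they bud nearly on time, having grown less, which mimics inhibitor loss and can offset true delays. This constancy of timing is an empirical finding for daughters doubling in 86–124 minutes, and should be checked in wild type on different carbon sources.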